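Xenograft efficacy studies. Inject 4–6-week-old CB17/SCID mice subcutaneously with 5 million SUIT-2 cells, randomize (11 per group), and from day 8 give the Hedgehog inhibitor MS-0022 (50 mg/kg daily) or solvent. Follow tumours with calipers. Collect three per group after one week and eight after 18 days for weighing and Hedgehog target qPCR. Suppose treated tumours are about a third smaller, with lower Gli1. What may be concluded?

A tumour one-third smaller is about 0.6 doublings behind its control. With a rough doubling time of five days, that is a three-day delay, or a growth rate about 15–20% lower across 18 days. The effect is modest, but eight final tumour weights per group and the caliper curves can reasonably detect it. The three early tumours serve mainly to check pathway response.

General toxicity could produce a delay of this size, but would probably require sustained underfeeding or weight loss of roughly 10% or more, about 2 g in a 20 g mouse. That would usually be evident during daily dosing, and nothing described suggests it. Solvent controls cover the vehicle and handling, and poor condition would not readily explain a selective fall in normalised Gli1. Toxicity is therefore an unlikely main explanation, provided body weights track those of controls, which should still be growing at this age.

The dose limits the mechanistic claim more. Each mouse receives about 1 mg daily, roughly 100 µmol/kg. Even if only a few percent is available, peak concentrations could be micromolar, enough to saturate Smoothened and potentially reach other targets. Lower Gli1 shows that the pathway responded, but not how much of the delay that response caused.

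The source of the transcript also matters. Pancreatic cancer cells commonly supply Hedgehog ligand to responsive stroma, so mouse cells forming perhaps a tenth to a third of the graft could provide most of the Gli1. Species-specific primers, each normalised to a reference gene of the same species, would locate the response and distinguish it from simple loss of stroma.

Given normal body weights, it may be concluded that MS-0022 modestly slows SUIT-2 xenograft growth and lowers Hedgehog target expression in the graft. This is consistent with action through Hedgehog inhibition, quite possibly in the stroma, but does not establish that mechanism or Hedgehog dependence of the cancer cells themselves.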